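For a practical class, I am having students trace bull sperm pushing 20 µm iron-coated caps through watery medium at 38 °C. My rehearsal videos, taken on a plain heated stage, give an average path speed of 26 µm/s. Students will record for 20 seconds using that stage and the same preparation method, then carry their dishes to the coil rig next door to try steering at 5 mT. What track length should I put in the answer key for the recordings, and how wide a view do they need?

The speed of a capped sperm depends on how its head is held, as well as on drag. A static steering field can raise it by roughly 60%, probably by restraining yaw and changing the tail's waveform. That matters when a field-free measurement is used to predict swimming inside a field.

Your students finish recording before they take their dishes to the coils. Both the rehearsal and the class recordings are therefore field-free, and your measured speed applies directly.

Multiply speed by time: 26 µm/s × 20 seconds gives 520 µm. Enter about 0.5 mm as the typical track length. Have students smooth their tracks as you did and measure along the path, because the distance between endpoints will be shorter for a curving swimmer.

If each cell starts in the centre of the image, a typical straight swimmer needs 520 µm of room in any direction. A view about 1.5 mm across its shorter side leaves a reasonable margin for faster cells.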